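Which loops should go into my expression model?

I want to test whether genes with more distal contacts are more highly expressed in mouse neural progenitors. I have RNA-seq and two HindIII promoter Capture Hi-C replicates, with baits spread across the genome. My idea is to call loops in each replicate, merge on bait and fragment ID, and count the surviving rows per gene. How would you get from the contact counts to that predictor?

Change the merge, because it will make many connected promoters look empty. Libraries capture so few of the possible ligation products that a recurring loop often peaks a few fragments away. Identical-fragment agreement is typically below 10% for ChiCMaxima, nearly 20% for CHiCAGO and up to about 50% for GOTHiC. Don't choose on that basis, as the most consistent caller can overlap active chromatin least.

1. Drop trans pairs, which are too sparse, and bait-to-bait pairs, which form artificial peaks.
2. In each replicate, smooth every bait's counts within 1.5 Mb using loess with span 0.05. Locate maxima in sliding windows of 20 covered fragments, and also try 50. This is the most influential calling parameter: wider windows yield fewer, better-supported calls biased toward short distances.
3. Retain maxima whose smoothed value exceeds exp(mean(ln count)), calculated over that bait's covered fragments in the same 30 kb distance bin.
4. Take most care over the matching. Find each call's distance to the nearest call for its bait in the other replicate, and choose a tolerance from the histogram. Start at 20 kb, roughly five HindIII fragments.
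5. Keep loops supported within that tolerance in both replicates, counting each matched pair once for your predictor. Give exact and tolerant agreement, and say what you divided by.
6. Overlay quantile-normalized, smoothed profiles to see whether unmatched calls occupy shared peaks. For CTCF, H3K27ac and H3K4me1, divide the fraction of called other ends overlapping a peak by the corresponding fraction of all mappable non-bait fragments. Enrichment supports accuracy only indirectly.

Labs have had mixed results, so also assess CHiCAGO under identical matching rules. If you adopt it, run the replicates jointly for the final list.

Interpret your predictor as detected contact regions. The tolerance cannot separate neighboring enhancers, and local-maximum calling has unknown sensitivity and supplies no strength or significance score. It is also unsuitable for ultra-long-range contacts or tiled captures.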